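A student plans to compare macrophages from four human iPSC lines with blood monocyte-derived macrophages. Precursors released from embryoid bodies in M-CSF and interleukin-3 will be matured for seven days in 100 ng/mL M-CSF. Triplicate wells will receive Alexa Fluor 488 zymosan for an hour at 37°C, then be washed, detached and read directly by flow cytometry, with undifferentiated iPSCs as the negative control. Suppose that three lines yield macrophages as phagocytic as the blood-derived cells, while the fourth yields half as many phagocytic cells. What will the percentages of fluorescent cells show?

The main thing to weigh is that zymosan binds macrophage receptors before it is engulfed, and Alexa Fluor 488 shines both outside the cell and in an acidic phagosome. Washing won't remove every bound particle, and undifferentiated iPSCs can't measure that background because they largely lack the receptors.

However, you are scoring positive cells, so surface particles only mislead when a cell carries some and has swallowed none. Engulfment takes minutes, and after an hour at 37°C most macrophages that have bound zymosan will have internalised at least one particle. Binding therefore inflates brightness more than percentage. To erase the difference, nearly all the fourth line's extra non-phagocytic cells would have to hold particles through washing and detachment without ingesting any. A specific engulfment defect could do that, but immature or off-target cells that also bind poorly are the likelier explanation for a weak differentiation.

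Detachment could also bias the result by leaving behind the most adherent cells. It would take large, line-specific losses to hide a twofold gap, which is unlikely if the wells are lifted completely. Enzymatic lifting would also help strip surface particles.

I would expect three lines to match the blood-derived cells, the fourth to give roughly half their percentage, and the iPSCs to sit near background. Surface binding may raise the values a little and narrow the gap. A trypan blue quench or cytochalasin D well would quantify that contribution if the student wants to report strict internalisation.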